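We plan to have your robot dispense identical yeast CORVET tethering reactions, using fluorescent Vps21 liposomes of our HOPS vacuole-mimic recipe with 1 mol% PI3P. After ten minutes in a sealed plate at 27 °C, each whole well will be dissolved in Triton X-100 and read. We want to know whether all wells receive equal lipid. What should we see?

Evaporation at the edges is the usual worry, but your plate is sealed.

What caught my eye was a concentration inherited from another protein, since a more demanding one can look dead at that level. Yeast CORVET needs about 10 mol% PI3P, in the full dilinoleoyl vacuole-mimic background, to tether efficiently, so yours may well tether poorly.

That misleads only when the reading depends on the protein's response. You dissolve everything in the well, so clustered and free liposomes contribute the same dye.

Expect uniform fluorescence, within reading noise, if the robot is accurate. Go ahead with your 1 mol% liposomes, mix in the detergent thoroughly, subtract a blank and calculate the variation across wells.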